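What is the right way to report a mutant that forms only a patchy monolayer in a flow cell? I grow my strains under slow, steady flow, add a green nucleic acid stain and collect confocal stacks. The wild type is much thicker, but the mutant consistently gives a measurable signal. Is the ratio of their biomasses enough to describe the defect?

That ratio could make a nearly complete defect look partial. Slow flow leaves planktonic and loosely attached cells on the surface, and your stain counts them as biofilm. Before staining, flush all channels for the same time at the same higher rate, with complete medium at growth temperature. Pick conditions on spare wild-type channels that remove drifters but preserve established structures. Compare fields before and after by transmitted light, then resume normal flow and stain with SYTO 9 plus propidium iodide. Calculate your ratio from what remains, and call the patches biofilm only if they are attached and viable.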